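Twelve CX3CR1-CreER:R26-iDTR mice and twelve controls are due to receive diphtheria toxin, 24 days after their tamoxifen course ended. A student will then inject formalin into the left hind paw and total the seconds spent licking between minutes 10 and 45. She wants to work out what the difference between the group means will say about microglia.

The difference reflects every cell population missing during testing. Dorsal root ganglion macrophages remain toxin-sensitive after 24 days, so, schematically:

Licking deficit = microglial effect + ganglion macrophage effect.

One day after dosing, both terms probably contribute. Either could lower late licking while sparing early licking, so that pattern cannot separate them. Unequal recovery can: three days after the last dose, ganglia have refilled while spinal microglia remain largely gone. She should therefore test then, assuming the returning cells function normally. Because this timing is thinly supported, she must stain those animals' cord, ganglia and paw skin, expecting only spinal depletion.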